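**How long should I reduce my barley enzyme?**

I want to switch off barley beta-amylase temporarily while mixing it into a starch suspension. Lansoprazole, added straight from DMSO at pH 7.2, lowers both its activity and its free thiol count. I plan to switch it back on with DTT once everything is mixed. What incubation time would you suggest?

**Best answer:** First test on one aliquot whether DTT brings anything back. Measure activity and free thiols before and after 15 minutes with 5 mM DTT, desalting and remeasuring protein before each assay. Both should rise if your switch works. Activity that merely stops falling means you have quenched leftover drug.

The familiar cleavable disulfide comes from acid-activated drug. Without acid, this drug family can leave cysteine adducts that survive reduction, probably bonded through benzimidazole carbon 2. Evidence across proteins is thin, so compare acid-activated lansoprazole at the same final pH.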